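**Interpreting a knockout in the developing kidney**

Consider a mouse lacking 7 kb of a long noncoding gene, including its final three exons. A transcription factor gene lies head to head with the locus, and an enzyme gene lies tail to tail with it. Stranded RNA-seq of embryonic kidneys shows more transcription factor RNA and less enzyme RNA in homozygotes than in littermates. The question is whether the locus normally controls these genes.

Inspect coverage on each strand, across all three genes and in both genotypes, before assigning any regulatory role. Gene totals conceal transcripts that have kept their promoters but lost their termination sites. Here the truncated noncoding RNA could enter the enzyme gene as antisense and lower its expression. Meanwhile, an unannotated RNA on the other strand could cross the junction and add reads to the transcription factor gene.

Use uniquely mapped reads and a scale that exposes weak signal. Locate actual starts and ends in wild-type kidney, then trace every transcript whose end was deleted to see where it stops in the mutant. Compare stranded counts between genotypes in retained windows on either side of the deletion. Confirm any apparent connection to a neighbor by strand-specific RT-PCR.

An extension that reaches a neighbor limits the conclusion to an effect of this allele. It does not prove causation, which can be tested by inserting a terminator. Evidence on the frequency and size of such effects is thin, so each allele needs its own inspection.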